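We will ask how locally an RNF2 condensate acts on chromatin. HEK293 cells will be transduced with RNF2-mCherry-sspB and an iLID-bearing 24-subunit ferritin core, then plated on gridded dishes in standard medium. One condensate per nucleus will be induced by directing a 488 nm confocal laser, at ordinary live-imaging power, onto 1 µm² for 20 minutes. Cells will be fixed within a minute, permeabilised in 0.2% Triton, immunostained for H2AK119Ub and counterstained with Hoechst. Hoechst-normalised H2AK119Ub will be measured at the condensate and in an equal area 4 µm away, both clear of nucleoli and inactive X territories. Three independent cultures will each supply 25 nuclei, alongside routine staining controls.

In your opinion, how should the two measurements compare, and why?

RNF2 is the catalytic subunit of PRC1, so I start from what concentrating it should do. With endogenous PCGF partners and ubiquitin-loaded E2 available, it can modify the nucleosomes it contacts, and 20 minutes is a reasonable time for the mark to accumulate. Neither chromatin movement nor H2A exchange should carry much of that signal 4 µm. The covalent mark should also survive the minute before fixation, even if the condensate starts dissolving.

Could the laser itself produce the mark? DNA damage can promote H2A ubiquitination, and only the condensate site is illuminated. However, efficient local damage generally takes shorter wavelengths, high power or a DNA photosensitiser. Here the light is 488 nm at imaging power, there is no BrdU, and Hoechst arrives after fixation, so I expect any contribution to be small beside that of concentrating the ligase. Denser chromatin could also raise staining, but Hoechst normalisation largely accounts for that.

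I expect Hoechst-normalised H2AK119Ub to be higher at the condensate, with the distant site near the nuclear baseline, because RNF2 modifies chromatin where it is concentrated. That would show action confined to less than 4 µm, although locating the boundary would take a radial profile.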